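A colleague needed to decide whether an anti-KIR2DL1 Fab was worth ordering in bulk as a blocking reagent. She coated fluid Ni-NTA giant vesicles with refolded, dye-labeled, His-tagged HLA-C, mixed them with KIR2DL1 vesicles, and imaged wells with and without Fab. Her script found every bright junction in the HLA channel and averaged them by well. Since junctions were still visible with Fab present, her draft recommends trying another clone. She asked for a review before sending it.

The recommendation is premature, because it assumes that complete blockade would remove all bright junctions. Class I MHC prepared and anchored this way can join vesicles and concentrate between them with no receptor involved. A Fab against KIR would leave those junctions intact, and the script would go on selecting them even if blockade were perfect.

The missing sample is HLA-C vesicles alone at the assay loading. Self-binding has been reported by just one laboratory and for few alleles, so this sample is also the test of whether her protein does it. She should subtract background and calculate R = I(contact) / [I(free A) + I(free B)] over three or more preparations. Values above 1 indicate accumulation beyond overlap, as long as a lipid dye and a CD2-only control stay near 1.

She should then mark the KIR vesicles with a second color and select contacts regardless of brightness. The purchase should depend on whether Fab lowers R toward 1 at HLA–KIR contacts specifically. HLA–HLA contacts belong in a separate column, compared with the receptor-free baseline.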